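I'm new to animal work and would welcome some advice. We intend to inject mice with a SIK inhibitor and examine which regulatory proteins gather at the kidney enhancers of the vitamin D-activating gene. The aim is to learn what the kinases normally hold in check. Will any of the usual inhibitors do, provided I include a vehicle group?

The choice matters, because a vehicle group can't control for a hormone that the drug raises. YKL-05-099 increases parathyroid hormone (PTH), the likely reason phospho-CREB goes up severalfold at those enhancers. SK-124 draws CRTC2 there and increases neither, so use it first. Experience differs from lab to lab, so follow PTH in your own drug and matched-vehicle mice at 0.5, 1 and 3 hours and when you take the kidneys. Count as consequences of SIK inhibition only those changes you also see without extra PTH.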